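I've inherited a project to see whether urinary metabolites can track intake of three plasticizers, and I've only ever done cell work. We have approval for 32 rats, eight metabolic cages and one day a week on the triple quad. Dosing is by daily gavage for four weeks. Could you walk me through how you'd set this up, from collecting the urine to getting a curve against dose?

I'd use four groups of eight: vehicle and three doses of the mixture, spaced about fivefold and below toxic levels. Stagger four batches by a day, with two rats per group in each.

Acclimate them to the cages, then collect 24-hour urine at baseline and weekly, starting straight after gavage. Collect into chilled glass, weigh, centrifuge and freeze aliquots at −80 °C. Include cage rinse blanks, since plasticizers are everywhere.

Digest 100 µL with labeled internal standards and E. coli glucuronidase (pH 6.5, 37 °C, two hours), add acetonitrile, spin and dilute. Run on C18 with negative electrospray, favoring oxidized metabolites, which resist contamination. Each week's 32 samples, standards and QCs should fit your instrument day.

Regress concentration on dose given, treating rat as a random effect. Then try daily excretion (concentration times volume) for each metabolite, switching only if it fits clearly better. It can fit worse, probably because uniform housing and full-day collection already limit dilution differences, while volume adds its own error. You'll still need amounts for the fraction of dose excreted, or if volume changes with dose.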